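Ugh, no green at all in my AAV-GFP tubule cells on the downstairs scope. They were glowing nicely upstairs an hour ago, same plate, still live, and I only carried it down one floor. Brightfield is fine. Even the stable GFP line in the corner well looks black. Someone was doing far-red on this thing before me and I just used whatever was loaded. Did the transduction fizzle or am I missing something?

Your transduction is almost certainly fine, and the scope is probably still set up for far-red. GFP doesn't vanish from live cells in an hour, and your stable line going black too points squarely at the microscope.

Put the stable GFP well under a 10x objective, focus in brightfield, then turn the transmitted light off. Select the GFP or FITC cube and the 470 nm LED or 488 nm laser, with emission collected at roughly 500 to 550 nm. Load a GFP preset if there is one, but check the turret too, because on partly manual scopes the software can say GFP while the Cy5 cube stays in place. On a camera, start at 100 to 500 ms with moderate illumination and automatic display scaling.

If it's still black, hold a scrap of white paper over the objective with the excitation on, and you should see a blue spot. Red light means you're still on the far-red channel. No light suggests a closed shutter, a source that's off or at zero, or a mismatched LED and cube. The last user may have switched the lamp off, and a mercury lamp needs to cool for about 20 to 30 minutes before restarting. On a laser confocal, skip the paper and check the laser, detector range and gain in the software.

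If you get blue light but no picture, check that the light path goes to the camera or eyepieces you're using, and that no separate far-red emission filter is left in. On a widefield scope, green through the eyepieces but nothing on screen narrows it to the camera path or display settings. Yellow highlighter on paper makes a bright test sample, so the cells can wait in the incubator while you fiddle.

If ten minutes doesn't sort it, ask the previous user or take your pictures upstairs. There's no need to repeat the transduction.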